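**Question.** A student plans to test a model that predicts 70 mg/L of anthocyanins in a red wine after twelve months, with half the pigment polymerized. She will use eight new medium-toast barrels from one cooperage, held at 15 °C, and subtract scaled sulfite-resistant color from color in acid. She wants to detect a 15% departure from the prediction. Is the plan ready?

**Model answer.** The test depends on a small quantity computed from two larger ones. Subtraction removes much of the signal without removing the variation, so relative scatter grows.

Here polymerized pigment makes the deducted term large. This probably accounts for between-barrel coefficients of variation (CVs) that can reach 30–50%, some ten times those of total phenols, despite matched barrels. A wrong model could easily escape rejection and be called validated.

The plan is not ready. For 80% power at 5% significance, n = (2.8 × CV/15)², or about 48 barrels at 37%. Before expanding, she should assay individual barrels of similar year-old wine by both bleaching and HPLC or the pH-differential method. These alternatives can give 3–10% in other wines, but the discrepancy is unexplained, so she should calculate n from her own pilot CV, rounding up and adding two barrels because the formula runs low for small counts.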